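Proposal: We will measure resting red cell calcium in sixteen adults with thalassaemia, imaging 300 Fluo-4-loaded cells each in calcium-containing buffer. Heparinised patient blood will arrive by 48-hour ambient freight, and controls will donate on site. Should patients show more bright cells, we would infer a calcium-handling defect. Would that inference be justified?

Review: One group's specimens remain biochemically active for days before measurement, so they can acquire properties that they never had at collection. Stored urokinase precursor, a nearly inactive protein, likewise develops enzyme activity, probably through self-cleavage.

The acquired property here could be high calcium, probably because warm cells starve and their extrusion weakens. Freight alone might thus produce the proposed defect.

Please collect into citrate-phosphate-dextrose-adenine (CPDA) and ship at 4°C, with identically handled healthy blood in each consignment. Keeping cells fuelled and intact appears more important than keeping their pumps running in transit. As the evidence across laboratories is inconsistent, include a pilot of patient and control blood at 0, 24, 48 and 72 hours, and proceed only if drift is small beside the expected effect.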